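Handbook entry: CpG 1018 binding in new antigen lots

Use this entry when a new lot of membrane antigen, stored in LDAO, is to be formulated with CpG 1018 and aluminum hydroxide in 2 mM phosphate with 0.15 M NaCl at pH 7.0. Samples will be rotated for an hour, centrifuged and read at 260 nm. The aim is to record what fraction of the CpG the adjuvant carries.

1. Sum the LDAO from all stocks. At 0.05% w/v it removes CpG from this saline without aluminum or visible precipitate, so missing CpG need not be bound.
2. Rotate, spin and read replicate aluminum-free CpG tubes with and without your final LDAO, using matched blanks. Results differ between labs, and a control containing LDAO conceals the loss.
3. Treat a drop beyond replicate scatter as interference, since only the detergent differs.
4. Use the least LDAO that keeps the antigen soluble, and confirm aluminum-free recovery with antigen before recording binding.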